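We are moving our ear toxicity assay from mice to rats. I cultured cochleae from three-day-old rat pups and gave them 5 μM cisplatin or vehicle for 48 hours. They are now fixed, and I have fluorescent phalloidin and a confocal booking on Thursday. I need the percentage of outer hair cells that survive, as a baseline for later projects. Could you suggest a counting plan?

The usual approach is to count phalloidin-stained bundles and call each one a surviving cell. However, cisplatin can decapitate a hair cell, leaving its bundle at the surface with no body beneath. Those remnants make survival look higher than it is, so count a bundle only when you can find its body.

1. Add an antibody against myosin VIIa to your phalloidin stain in both groups. It labels the cell bodies, whose presence you cannot infer from a retained cuticular plate.
2. Choose equal lengths at matched positions, such as 220 μm located 20% of the way from each end. Keep the regions separate, because damage can vary along the cochlea.
3. Collect stacks from the bundles down through the bodies. Read individual planes, since a projection can place a stranded bundle over a neighbor's body.
4. Tally bundles with bodies, bundles without bodies, and bodies without bundles. Only the first are intact survivors. Report the last separately, as they may be injured but alive.
5. For each region, calculate percent intact survival as 100 × mean cisplatin intact count / mean vehicle intact count.
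6. Find d, the fraction of bundles lacking a body, in each group. Intact survival equals bundle-based survival × (1 − d with cisplatin) / (1 − d with vehicle), which shows how far a surface count would have misled you.

In neonatal mouse explants at this exposure, expect decapitation in somewhat under a tenth of cells. Gentamicin causes so little under the same conditions that bundles alone can serve for that drug. These estimates rest on thin evidence and may not transfer to rats, so treat Thursday's images as your pilot and use your own d. Describe the baseline as cells intact at fixation, since the stain cannot establish function or later survival.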